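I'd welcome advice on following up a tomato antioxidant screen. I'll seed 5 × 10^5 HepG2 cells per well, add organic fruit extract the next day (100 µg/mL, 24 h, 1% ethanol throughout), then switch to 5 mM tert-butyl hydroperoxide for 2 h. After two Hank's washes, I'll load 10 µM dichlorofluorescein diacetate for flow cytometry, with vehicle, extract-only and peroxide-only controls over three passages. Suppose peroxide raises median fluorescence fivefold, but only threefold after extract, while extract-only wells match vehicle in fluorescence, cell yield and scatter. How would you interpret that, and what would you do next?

Dichlorofluorescein diacetate, in its reduced form, enters cells, is trapped by esterases and fluoresces when oxidised. The signal therefore depends on intact cells as well as on oxidant levels, so an extract that injured cells could mimic protection by reducing dye loading or retention. That should also show up as lower baseline fluorescence, cell loss or altered scatter in your extract-only wells. All three match vehicle, so extract toxicity is an unlikely explanation. Ethanol is shared across groups, and removing the extract and washing before loading limits direct interference with the dye.

I would read this as the pretreatment reducing peroxide-induced oxidation in the cells. Total fluorescence falls by 40%, and the rise above baseline is halved, from four units to two.

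Next, I would run a dose series, perhaps 12.5 to 200 µg/mL, with N-acetylcysteine as a positive control. I would then measure reduced and oxidised glutathione, lipid peroxidation and survival after challenge to see how far the protection extends, and fractionate the extract to find the active components.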